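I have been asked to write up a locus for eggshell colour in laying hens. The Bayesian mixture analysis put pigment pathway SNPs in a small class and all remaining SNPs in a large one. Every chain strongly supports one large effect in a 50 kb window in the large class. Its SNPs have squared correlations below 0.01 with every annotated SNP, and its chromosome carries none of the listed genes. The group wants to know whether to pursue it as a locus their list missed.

The window has essentially no linkage disequilibrium with the annotation, and its effect is large. I would worry about leakage if I were interpreting a mass of tiny outside effects with correlated partners inside. Then I would simulate annotation-only traits on our hens' genotypes to see how many effects strayed.

This window is no plausible substitute for any annotated SNP, so I can proceed without that exercise. I will report its summed inclusion probability and effect estimate, describe it as good evidence of a missed locus, and recommend fine-mapping.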